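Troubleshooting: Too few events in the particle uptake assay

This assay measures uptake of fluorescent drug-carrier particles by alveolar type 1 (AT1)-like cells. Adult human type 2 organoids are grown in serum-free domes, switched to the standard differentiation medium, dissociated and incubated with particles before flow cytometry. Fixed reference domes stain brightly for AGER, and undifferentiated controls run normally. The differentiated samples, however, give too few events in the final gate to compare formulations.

**Likely cause:** Standard medium pairs LATS inhibition with removal of Wnt activators and growth factors. Despite excellent staining, the organoids can become unhealthy and break apart only with damage.

**Remedy:** Keep the expansion medium complete and simply add the LATS inhibitor for seven days. AGER still appears, and growth continues. Give TrypLE up to thirty minutes at 37°C, pipetting and examining every four. Gate on AGER, because type 2 cells persist, and regard the positives as mainly transitional. The improvement has not been quantified, so confirm live AGER-positive singlet recovery using spare domes.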